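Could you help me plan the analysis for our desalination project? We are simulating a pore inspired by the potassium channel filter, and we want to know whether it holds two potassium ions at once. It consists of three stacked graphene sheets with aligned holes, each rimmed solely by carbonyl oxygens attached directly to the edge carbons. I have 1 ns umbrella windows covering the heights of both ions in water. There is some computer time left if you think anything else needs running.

Your two ion coordinates are a sensible basis for the map. In a protein filter, I would first examine the side chains behind the carbonyls, because a rarely flipping rotamer can reshape the backbone site and obscure a stable occupancy. That would mean mapping each rotamer separately. Your oxygens sit directly on the sheets, with no rotatable groups behind them, so there is no such torsion to restrain.

I suggest the standard route.

1. Trim each window until the water count in the pore and the ions' hydration have stopped drifting.
2. Verify that adjacent windows share plenty of samples, especially where an ion crosses a sheet.
3. Feed all the windows into one two-dimensional WHAM calculation.
4. Repeat it on consecutive portions of the trajectories to judge convergence and uncertainty.
5. Look for a minimum with both ions inside, and compare it with the state in which one has left for the solution.

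Spend the remaining computer time on windows with weak overlap or lingering drift, then report the minima and the barriers between them.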